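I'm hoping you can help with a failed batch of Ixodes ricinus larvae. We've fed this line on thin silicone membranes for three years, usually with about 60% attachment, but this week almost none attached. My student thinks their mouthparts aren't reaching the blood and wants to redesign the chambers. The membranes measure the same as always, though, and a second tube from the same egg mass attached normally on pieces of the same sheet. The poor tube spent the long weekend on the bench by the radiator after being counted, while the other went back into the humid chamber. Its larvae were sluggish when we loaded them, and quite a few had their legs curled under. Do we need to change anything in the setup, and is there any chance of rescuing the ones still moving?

Your setup is fine, and those larvae almost certainly dried out. I. ricinus larvae lose water below roughly 80 to 85% relative humidity, so a long weekend by a radiator can easily kill them, and sluggishness with curled legs is typical. Their siblings attached to the same membrane sheet, which is the control your student needs: the mouthparts can reach the blood.

Some of those still moving may recover, because unfed ticks absorb water vapour from humid air. Transfer them today with a fine brush to a clean, mesh-capped tube, leaving the dead behind to limit mould. Hold them at about 20 °C over saturated potassium sulphate, which gives around 97% humidity, on their normal light cycle. Don't wet them, and keep the temperature steady, as larvae get trapped in condensation. Retrieve any live, unattached ones from the feeder too.

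Check them after 48 hours by breathing gently across the mesh. Recovered larvae will extend their legs and walk briskly, while those still curled after three days are unlikely to come back. Give the active ones about a week in total, then load them in their own chamber with your usual membrane and attachment stimuli, alongside properly stored larvae if you have any.

Compare attachment at 24 and 48 hours. If only the rescued group does badly, they have lasting damage from drying or heat, and I would carry the line on from the good tube or the next egg mass. Only if healthy controls also fail would I check the blood and feeder temperature. Any survivors that engorge and moult normally can join the colony, but leave them out of experiments, since they are a stressed and selected group.

For future counts, take out one tube at a time and keep a lidded box with damp paper and a rack on the bench. A tube forgotten in there, well away from the radiator, should survive a weekend.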